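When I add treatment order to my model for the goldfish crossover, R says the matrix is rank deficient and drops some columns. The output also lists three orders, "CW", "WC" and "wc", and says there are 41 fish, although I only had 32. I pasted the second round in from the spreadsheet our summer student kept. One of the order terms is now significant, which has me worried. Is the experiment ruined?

No, this looks like a data entry problem. R is case sensitive, so it treats "wc" and "WC" as different orders. The nine extra fish are probably IDs typed differently in round two, with changed capitals, stray spaces or missing zeros. Ignore the significant term for now, because if "wc" occurs only in round two, it may just reflect a difference between rounds.

Keep the raw file and clean it in your script. Using your own column names, run `d$order <- factor(toupper(trimws(d$order)))` and do the same for fish ID. Then `table(d$fish, d$round)` should show 32 fish, each appearing once per round. Resolve leftovers against the original records, and check that each fish has one order that matches its treatments. Also check that the pasted columns line up and use the same units.

Refit with `lmer(response ~ treatment + round + order + (1 | fish), data = d)` from lme4. If columns still drop, look for redundant terms. In a two-period crossover, order carries the same information as the treatment by round interaction, and it can't be estimated alongside fish as a fixed effect.

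If order remains significant, it could reflect carryover or a chance difference between groups. You can then fall back on round one alone, which is less powerful but free of carryover.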